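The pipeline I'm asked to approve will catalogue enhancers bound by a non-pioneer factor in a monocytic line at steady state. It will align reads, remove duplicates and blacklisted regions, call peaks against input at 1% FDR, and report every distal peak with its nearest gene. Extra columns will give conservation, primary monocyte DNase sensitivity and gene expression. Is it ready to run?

One test decides membership of this catalogue, while independent evidence about whether an entry is believable merely gets printed beside it. That is risky in any screen. Significance tells me that sampling noise is an unlikely explanation, which leaves open whether a second method would find anything there.

The unused evidence here is the DNase column, since this factor can't open chromatin for itself. At our threshold, closed regions can still supply a quarter or more of the peaks, and such peaks generally fail when retested. Their origin is unexplained. They are rare at promoters, so a glance at familiar genes would reassure me while the distal catalogue filled with false enhancers and false targets.

It needs one change before I sign: DNase overlap must become a condition of entry, even though the map comes from primary cells. I'll have the script pass a peak only when its strongest 250 bp directly overlaps a sensitive region, and write the others to a separate file. It should report promoter and distal losses separately. If most peaks disappear, I'll examine the antibody and the map's fit.

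Before release, I'll request qPCR from two independent ChIPs on 10 to 15 random sites each from passed peaks, failed peaks and open regions lacking peaks. Twofold enrichment should be common only among the passed peaks.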